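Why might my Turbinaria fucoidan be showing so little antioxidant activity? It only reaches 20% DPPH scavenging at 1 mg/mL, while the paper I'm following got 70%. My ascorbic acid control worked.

Your fucoidan may simply be cleaner than theirs. Much of the DPPH activity in crude fucoidan comes from co-extracted phlorotannins, so 20% is plausible. Compare their purification with yours and run a Folin-Ciocalteu assay on your product and crude extract. If activity follows phenolic content, that's the likely explanation.

Next, fucoidan precipitates in alcohol, and haze masks the bleaching, which ascorbic acid wouldn't reveal. Use about 50% aqueous methanol, centrifuge before reading at 517 nm, and subtract a sample blank without DPPH.

Also match their DPPH concentration and incubation time, and check whether 1 mg/mL means the stock or final concentration. Run 0.25 to 4 mg/mL, reading at 30 and 60 minutes. If activity stays low, report it alongside an aqueous ABTS assay, which suits polysaccharides better. Check the powder's fucose and uronic acid content then too, since alginate can escape a calcium chloride step and come down in the ethanol, diluting your fucoidan.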